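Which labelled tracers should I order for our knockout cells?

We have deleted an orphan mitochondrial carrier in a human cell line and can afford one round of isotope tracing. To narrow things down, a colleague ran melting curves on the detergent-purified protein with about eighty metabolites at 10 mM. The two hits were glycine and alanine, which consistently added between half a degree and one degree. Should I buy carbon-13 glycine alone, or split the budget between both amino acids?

Hold the order, because the screen does not yet justify either tracer. At 10 mM, glycine and alanine can raise a carrier's melting temperature by just that much without being its substrates. You could spend your only round following the wrong pathway.

I see why the result looks convincing. However, a nonspecific effect can be perfectly consistent, and chemically close compounds can share it. The other metabolites may have failed simply because the real substrate was not among them. What you most need to know is whether other carriers respond equally well. Ask your colleague to do this:

1. Work out each hit's shift as Tm with compound minus Tm without it, taking errors from separate purifications.
2. Purify or borrow several mitochondrial carriers that move unrelated molecules. The dicarboxylate, phosphate and ADP/ATP carriers would do.
3. Run both amino acids on all the proteins, including yours, at 10 and 50 mM. Match buffer, detergent and lipid as closely as possible. Titrating yours alone will not settle it, as general stabilization can climb with dose too.
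4. Compare the proteins at each dose, always using their individual baselines. Ideally, yours shifts while the rest stay within error. Similar shifts throughout are probably nonspecific.
5. Take any selective hit into a liposome transport assay, since binding does not guarantee transport. If the protein will not survive reconstitution, metabolomics on your knockout is a useful source of support.

Then buy the tracer for whichever candidate holds up. That could still be glycine or alanine, as some carriers do transport them, and a shift far above the comparison proteins is worth chasing. If neither stands out, record that there is no convincing candidate and screen more widely first.

Don't turn one degree into a rejection threshold, either. The evidence covers a limited set of carriers, the mechanism is unknown, and your detergent may behave differently. The comparison will show you your own background.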